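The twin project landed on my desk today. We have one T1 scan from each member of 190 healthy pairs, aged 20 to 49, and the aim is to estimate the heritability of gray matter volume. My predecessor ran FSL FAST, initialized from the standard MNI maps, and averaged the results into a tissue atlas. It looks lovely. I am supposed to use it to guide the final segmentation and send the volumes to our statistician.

I should rebuild the atlas by age band from prior-free segmentations, then keep those priors active throughout FAST. MNI initialization alone can bias the labels, apparently toward white matter, and the inherited average retains some of that. Close agreement between twins wouldn't reveal it, because both would share the error.

I'll segment each bias-corrected, extracted brain in native space without priors and look for recurring mistakes. Each decade then gets a template: match gray matter intensities, align rigidly to MNI, average, and repeat progressively finer nonlinear registration and averaging until the change levels off. Warping the partial volume maps there and averaging by tissue gives my priors.

After registering these to each twin, I'll rerun with `-A` for the priors, `-a` for the transform, and `-P` so that they also inform the final classification.

The supporting evidence is modest, so I'll check Dice overlap and signed volume differences against manually labeled, held-out scans, alongside prior-free and MNI-seeded runs. Any gain over prior-free segmentation may be confined to gray matter.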